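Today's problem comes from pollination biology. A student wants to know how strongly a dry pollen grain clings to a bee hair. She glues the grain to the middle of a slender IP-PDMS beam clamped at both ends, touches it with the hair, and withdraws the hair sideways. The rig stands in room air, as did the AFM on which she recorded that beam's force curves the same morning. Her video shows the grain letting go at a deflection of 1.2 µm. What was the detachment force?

Before multiplying anything, ask whether the beam had the same surroundings during calibration and use. People who culture cells on these structures get caught here, because simply submerging a slender IP-PDMS beam can cut its stiffness to about a sixth. Warming it or leaving it in medium for a couple of days does little more. The size of that drop is known for only one design, but it means an air value can badly inflate a force exerted underwater.

Now, where was our student's beam? It was in room air both times. Her calibration applies as it stands, and we can proceed normally.

First, confirm that the AFM pushed at midspan, across the thin width, along the line in which the hair pulls. Mounting the substrate at 90° gives that access. The calibrated tipless cantilever should be within threefold of the beam's stiffness.

Second, divide the slope of a slow curve on rigid substrate by the slope on the beam. Call this ratio S.

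Third, calculate k = k_c/[(S − 1)cos²θ], with k_c the cantilever stiffness and θ its tilt. Suppose k_c is 0.02 N/m, S is 2.4 and the tilt is 10°. You get about 0.015 N/m, which is 15 nN per micrometre.

Fourth, check that the response stays straight out to 1.2 µm. If it bends, read the force from the measured curve. Check also that the beam springs back after release.

Finally, multiply stiffness by deflection. With our supposed numbers, the grain detaches at about 18 nN.

You may find that the textbook bending formula predicts a much softer beam. Models without prestress can fall three to eight times short even for wet beams, and further for dry ones, perhaps because shrinkage leaves tension. Keep the measurement, and report the force with no adjustment.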